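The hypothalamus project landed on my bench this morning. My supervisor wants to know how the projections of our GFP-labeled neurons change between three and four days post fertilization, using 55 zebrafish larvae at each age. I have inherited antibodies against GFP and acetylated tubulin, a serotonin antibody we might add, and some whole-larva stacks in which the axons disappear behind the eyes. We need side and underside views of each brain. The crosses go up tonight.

Those views require isolated brains. My habit would be paraformaldehyde followed by dissection, but 110 larvae at about five minutes each comes to over nine hours. This is a job for trichloroacetic acid (TCA) and collagenase, which let the bodies crumble while the brains hold together.

I am glad nothing is fixed yet. The likely reason it works is that TCA precipitates protein without forming cross-links, so I cannot expect to fix as usual and switch later.

First I need a pilot, since I have no firm figures for recovery or for the best collagenase type and temperature. I will digest a few larvae of each age at room temperature for 10, 15 or 20 minutes and divide intact brains by starting larvae. Fragmented brains will mean I should shorten the digestion. After staining, I want to see continuous tracts and commissures, with the hypothalamus still attached.

For the full run, I will do the following.

1. I will make PBST from PBS and 1% Triton X-100, and fix anesthetized larvae in 2% TCA in PBST overnight at 4°C.
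2. After several PBST rinses, I will rock them in 1 mg/mL collagenase in PBS, watching throughout.
3. When they begin to break up, or at 20 minutes at the latest, I will rinse several more times.
4. I will swirl them gently in a Petri dish of PBST and collect the brains, expecting many to trail a spinal cord.
5. Skipping methanol and proteinase K, I will block for an hour in PBST with 5% normal goat serum and 2% BSA.
6. I will start anti-GFP and anti-acetylated tubulin at 1:1,000 overnight at 4°C, wash, and give secondaries at 1:500 another night at 4°C.
7. I will rinse and mount in PBS in electrical-tape wells, layered so that moving the coverslip rolls each brain.

I won't rely on native GFP or bright-field landmarks. The serotonin antibody needs testing beside paraformaldehyde-fixed controls, and if it fails in TCA, I will hand-dissect a separate set for it.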